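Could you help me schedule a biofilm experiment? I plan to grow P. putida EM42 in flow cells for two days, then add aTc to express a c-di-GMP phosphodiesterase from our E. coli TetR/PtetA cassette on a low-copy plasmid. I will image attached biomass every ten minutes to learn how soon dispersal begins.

The usual approach takes aTc addition as time zero, but your enzyme might be present throughout biofilm growth. In EM42-derived cells, at least one TetR/PtetA cassette is nearly fully on uninduced, despite low copy number and regulation in E. coli. Labs' results vary, and other Tet designs are inducible in P. putida.

First express GFP from your exact cassette and backbone in your strain. Compare 2 h with and without 0.5 µM aTc against empty-vector background. Set up the flow cells once you have a construct that is dark untreated and bright when induced.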